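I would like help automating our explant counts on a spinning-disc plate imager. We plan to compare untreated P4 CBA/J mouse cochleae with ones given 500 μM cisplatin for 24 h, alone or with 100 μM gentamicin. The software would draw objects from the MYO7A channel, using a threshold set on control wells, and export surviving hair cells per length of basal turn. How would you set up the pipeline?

Hair cells in these explants remain after a day of 500 μM cisplatin even though their MYO7A becomes very faint, and that holds with 100 μM gentamicin added. A threshold set on controls would discard those cells and report massive killing in both treated groups. The main change is therefore to build your objects from other channels.

1. Stain with 0.25 μM phalloidin and Hoechst, and acquire stacks deep enough to separate hair cell nuclei from supporting cell nuclei.
2. Detect hair cells from their actin-rich bundles and apical outlines.
3. Accept each object that has an intact nucleus in the hair cell layer.
4. Measure MYO7A inside accepted objects, including a high-gain acquisition, but never use it as a filter.
5. Sample 100 μm of basal turn from at least four organs per group. Include parallel wells given 24 h without drug to follow persistence and the return of staining.

Export the number of phalloidin objects with intact nuclei as your survival column, normalised to untreated wells, and put MYO7A intensity in a separate column.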